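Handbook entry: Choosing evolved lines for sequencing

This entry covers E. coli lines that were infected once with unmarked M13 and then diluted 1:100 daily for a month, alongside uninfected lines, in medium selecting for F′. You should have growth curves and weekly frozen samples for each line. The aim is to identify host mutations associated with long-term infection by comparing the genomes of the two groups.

Such lines descend from cells that had to inherit M13 over many divisions. Phage copy number falls in established infections and phage-free daughters appear, so most lines labeled infected may have stopped producing phage, despite F′ selection.

1. Filter a culture of every endpoint, including controls, and spot 2 µl on 0.7% agar seeded with susceptible ancestor. Growth curves cannot substitute, because fast growth can outlast infection.
2. Run PCR for phage genes on negative cultures, because defective or integrated genomes may remain.
3. Test the archives to date any losses. Analyze those lines separately, since their later mutations arose without productive infection.
4. If too few lines qualify, repeat the passaging. At every transfer, combine 196 µl medium, 2 µl culture and 2 µl of a 1:100 dilution of uninfected ancestor, freshly grown from frozen stock. At similar densities this supplies about 1% susceptible cells, which probably maintain phage through new infections.
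5. Supplement controls identically, because incoming ancestral genomes affect mutation frequencies. Confirm phage production every five passages and before sequencing.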